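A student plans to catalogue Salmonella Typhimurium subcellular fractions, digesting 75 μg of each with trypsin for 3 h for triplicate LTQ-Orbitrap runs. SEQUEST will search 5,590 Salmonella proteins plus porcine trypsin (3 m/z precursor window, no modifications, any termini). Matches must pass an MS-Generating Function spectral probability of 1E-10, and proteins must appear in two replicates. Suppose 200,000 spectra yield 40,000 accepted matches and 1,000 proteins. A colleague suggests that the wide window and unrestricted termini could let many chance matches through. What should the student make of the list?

Your colleague is right that these settings give each spectrum more candidates, but what matters is how many could pass the final filter. The spectral probability measures how likely a random peptide is to explain the fragment peaks at least as well as the reported match, so we can estimate what you would get if none of the spectra came from proteins in your database.

Your 5,590 proteins contain roughly 1.7 million residues, each a possible peptide start when termini are unrestricted. Multiplying by 1E-10 gives about 0.0002 chance matches per spectrum, or roughly 35 across 200,000 spectra. Allowing a further tenfold for the extra precursor masses in the wide window gives a few hundred. Against 40,000 accepted matches, that is roughly 0.1–1%. The probabilities would have to be optimistic by several times more again to put even 5% of the matches in doubt.

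Errors weigh more at the protein level, because true matches pile onto the same proteins while false ones scatter. Even so, scattering tens to hundreds of matches over 5,590 entries should put only about zero to twenty absent proteins into two replicates. The replicate rule helps less with systematic errors, since a keratin or modified peptide missing from the search can give the same wrong match each time. Most such spectra will simply go unassigned at this threshold, and the exceptions should mainly affect proteins supported by a single peptide.

You can treat the roughly 1,000 proteins as a reliable catalogue, with a false fraction probably around a percent or two at most. The wide window and unrestricted termini don't undermine it. A reversed-sequence search would give you an empirical error rate to report, and any single-peptide identification you intend to build on deserves a look at its spectrum and precursor mass error.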